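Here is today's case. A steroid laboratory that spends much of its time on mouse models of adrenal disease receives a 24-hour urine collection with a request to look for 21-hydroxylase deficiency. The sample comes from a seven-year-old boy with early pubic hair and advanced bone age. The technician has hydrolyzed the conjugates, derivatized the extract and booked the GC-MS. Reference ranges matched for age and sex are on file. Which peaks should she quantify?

Most of you would start with the clinical panel of pregnanetriol, 17-hydroxypregnanolone and pregnanetriolone. That choice assumes that the blocked adrenal accumulates 17-hydroxyprogesterone, so let us recall when the assumption fails.

It fails in adult mice. Their adrenals have no CYP17A1, so progesterone builds up, and the animals hydroxylate it so heavily that even the 17-deoxy versions of our clinical markers can miss the informative peak. For mice of either sex, you would search full scans for tetrahydroprogesterone with three extra hydroxyl groups.

This urine, however, came from a child. His adrenals express CYP17A1, so a block at 21-hydroxylase will raise 17-hydroxyprogesterone and 21-deoxycortisol. The clinical panel measures their metabolites, and the mouse marker has no role here.

The technician should therefore go ahead as usual. She quantifies the three established markers, calculates their ratios to cortisol metabolites, and compares the results with the ranges for boys of his age. Clear elevations support the diagnosis, which his physicians can confirm with serum 17-hydroxyprogesterone and CYP21A2 testing.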